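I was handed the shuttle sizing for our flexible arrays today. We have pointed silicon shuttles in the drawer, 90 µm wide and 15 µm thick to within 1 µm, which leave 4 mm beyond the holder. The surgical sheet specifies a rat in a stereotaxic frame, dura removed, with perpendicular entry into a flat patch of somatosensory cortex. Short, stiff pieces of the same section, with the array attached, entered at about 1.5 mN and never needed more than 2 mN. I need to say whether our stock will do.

Most people would start with Euler's formula for a column clamped at the base and pinned at the tip, using K = 0.7. Before I do the same, I should ask whether this tissue will keep the tip in place.

It might not if we were piercing a dorsal root ganglion or a sheathed nerve. Those are tough, rounded and mobile, so even a sharp point can slide off or roll the target. There I would begin with K = 2, which costs about eight times the bending stiffness or twice the thickness, and add a margin afterward.

Our sheet, though, describes a square approach to flat cortex, with the head held in a frame and the dura gone. The shuttle has no tough slope to skate along and no loose structure to roll. I will use K = 0.7.

I first need a trustworthy force. Ours came from stiff pieces carrying the array, so it includes the difficult entries and the array's added bulk.

Next I calculate the minimum thickness, t = [12F(KL)²/(π²Ew)]^(1/3). With F = 1.5 mN, L = 4 mm, E = 169 GPa and w = 90 µm, I get about 10 µm. I would normally update the force for the chosen thickness, but we would be using 15 µm, the section already measured.

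Then I check the margin. For the stock shuttle, I = wt³/12 is about 2.5 × 10⁻²⁰ m⁴, and π²EI/(KL)² comes to 5.4 mN. A shuttle at the thin end of tolerance, 14 µm, still bears about 4.4 mN, more than twice our highest peak. I see no reason to shorten it or add a rib, and extra thickness would only displace more cortex.

Last, I will log force and video on the first few insertions, as I would with any new assembly. I expect a straight shank and a force drop at entry, whereas bowing without that drop would mean buckling. I will tell the surgeon to go ahead with the shuttles we have.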